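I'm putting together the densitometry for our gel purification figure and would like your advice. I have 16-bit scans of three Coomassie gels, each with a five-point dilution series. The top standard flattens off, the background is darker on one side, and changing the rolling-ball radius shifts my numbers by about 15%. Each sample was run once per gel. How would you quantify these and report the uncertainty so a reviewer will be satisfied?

I'd quantify each gel against its own standards, dropping the saturated top point and fitting the other four if they are linear. Dilute and rerun any samples above that range.

Use raw scans converted to optical density, and subtract a local baseline from each lane profile, which handles the uneven background. If you prefer rolling ball, fix one radius, several times the band thickness, for all gels.

Plot all three values with their mean and SD, calling them technical replicates if they came from one preparation. Then repeat the analysis at half and double the radius, refitting the standards each time, and report that sensitivity separately. Some of the 15% may cancel on calibration, but avoid claiming differences smaller than what remains. Put the curves and uncropped scans in the supplement.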